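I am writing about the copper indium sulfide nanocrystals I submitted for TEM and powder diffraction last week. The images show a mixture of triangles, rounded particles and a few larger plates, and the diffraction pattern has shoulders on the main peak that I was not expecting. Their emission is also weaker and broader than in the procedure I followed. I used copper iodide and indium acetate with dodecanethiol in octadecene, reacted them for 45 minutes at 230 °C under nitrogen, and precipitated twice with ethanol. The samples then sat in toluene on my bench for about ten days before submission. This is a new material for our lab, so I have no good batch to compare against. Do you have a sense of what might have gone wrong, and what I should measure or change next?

My best bet is that the reaction gave a mixture of phases and sizes, with storage dimming the emission further. Triangles alone are normal, since chalcopyrite CuInS2 often grows as tetrahedra, and its emission is naturally broad and fairly weak without a shell.

The likeliest cause is copper reacting ahead of poorly dissolved indium. This produces copper sulfide plates, which can take up indium to become wurtzite CuInS2, explaining both the plates and the shoulders. Use fresh indium acetate and white copper iodide at a Cu:In ratio of about 0.9, degas at 100 °C for 30 minutes, and wait for a clear yellow solution before ramping.

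Next is overgrowth, because 45 minutes at 230 °C can be long enough to broaden the sizes as the thiol decomposes. Use an internal thermocouple, take aliquots at 5, 10, 20 and 30 minutes, and stop at the brightest. Finally, ethanol washing and ten days in air can degrade the surface, although that would not explain the plates. Use minimal antisolvent, store dark under nitrogen, and measure emission the same day.

Before making more, revisit your diffraction pattern. With Cu Kα radiation, shoulders near 26° and 30° around the 28° peak, plus a peak near 50°, indicate wurtzite. Then ask for EDS on plates and triangles separately, using a gold or molybdenum grid, since a copper grid spoils the ratio. Plates with little indium are copper sulfide, which often also gives a broad absorption beyond 1000 nm. Check that your emission detector is corrected in the near infrared, too, or it may distort the comparison.

If the mixture persists, try 1 mmol of each salt in 5 mL of neat dodecanethiol, which is a forgiving route to small tetrahedra. If the particles are uniform but still dim, a ZnS shell usually helps considerably. You can also spin the larger plates out of your present batch and see whether the supernatant is worth keeping.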